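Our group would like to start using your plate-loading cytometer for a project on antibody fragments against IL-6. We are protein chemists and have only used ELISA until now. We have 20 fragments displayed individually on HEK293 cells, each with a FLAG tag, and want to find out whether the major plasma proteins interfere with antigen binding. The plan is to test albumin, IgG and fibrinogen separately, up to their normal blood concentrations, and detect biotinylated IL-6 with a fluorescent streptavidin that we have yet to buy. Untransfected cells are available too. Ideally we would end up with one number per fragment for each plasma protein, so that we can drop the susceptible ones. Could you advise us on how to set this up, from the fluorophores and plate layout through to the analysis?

I'd buy streptavidin-PE, an Alexa Fluor 647 anti-FLAG and a violet viability dye, after checking the instrument's lasers. First titrate IL-6 from about 0.01 to 100 nM, then screen each fragment near its EC50, since saturation hides interference.

Use human albumin at 40 mg/mL, IgG at 10 mg/mL and fibrinogen at 3 mg/mL, in matched buffer. That much albumin may raise binders' signals while negatives stay flat, hiding partial interference. To check in your system, include reference cells in every condition, displaying an unrelated IL-6 binder that binds none of these proteins, also near its EC50.

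One 96-well plate holds all 20 fragments and the reference with buffer and each protein, leaving 12 wells for untransfected, single-colour and unlabelled IL-6 competition controls. Run a matching plate without IL-6 for backgrounds, and repeat on three days.

Preincubate 100,000 cells per well with plasma protein for 20 minutes, then add IL-6 in the same solution to 200 µL for one to two hours at 4 °C. Wash twice, stain for 30 minutes on ice with the dye and about 2 µg/mL of each detection reagent, and wash twice more. Wash off culture serum beforehand, because it can clot fibrinogen.

Gate on live, single, FLAG-positive cells, subtract the matching background from median PE and divide by median FLAG signal. Your number is the percentage of binding retained relative to buffer. If the reference rises too, divide by its fold increase. This assumes all binders are boosted equally, so check with a second reference. Retest anything below about 70% with a dilution series, alongside the reference, before dropping it. If every fragment falls with IgG, try another lot, as pooled IgG can contain anti-IL-6 autoantibodies.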